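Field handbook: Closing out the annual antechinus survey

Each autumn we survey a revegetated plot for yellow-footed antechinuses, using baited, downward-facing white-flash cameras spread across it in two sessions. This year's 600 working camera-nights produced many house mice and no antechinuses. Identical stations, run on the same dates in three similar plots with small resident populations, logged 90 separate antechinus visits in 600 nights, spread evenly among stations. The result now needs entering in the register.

1. Confirm that the setup records the target where it lives. A blank misleads when a species seldom approaches the stations and other animals' photographs are taken as reassurance. Here, identical stations regularly recorded antechinuses themselves in the same season, so that concern does not apply.

2. Enter the detection probability, so that readers can weigh the result. With p = 90/600 = 0.15, P = 1 − (1 − p)^600 exceeds 99.9%. It would remain above 99% at a tenth of that rate, which leaves ample room for sampling error and repeat visitors.

3. Record the species as not detected and probably absent this autumn. The ordinary reading is justified, because the effort covered the whole plot over two sessions and should have revealed a resident population.

4. Keep the usual camera schedule. Extra live trapping would add labour and animal handling with little chance of changing the answer.

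5. Look over the occupied plots' records again next year. Other labs have had mixed results with cameras, and this check confirms that ours still suit the species.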